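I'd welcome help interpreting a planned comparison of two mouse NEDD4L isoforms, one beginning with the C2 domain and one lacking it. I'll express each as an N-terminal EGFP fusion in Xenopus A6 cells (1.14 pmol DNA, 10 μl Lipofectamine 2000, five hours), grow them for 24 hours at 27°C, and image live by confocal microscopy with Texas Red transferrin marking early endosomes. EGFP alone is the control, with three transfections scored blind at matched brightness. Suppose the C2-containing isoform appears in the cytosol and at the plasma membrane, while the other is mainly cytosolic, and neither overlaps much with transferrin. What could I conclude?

A C2 domain is a compact module that binds phospholipids, often in a calcium-dependent way, through loops at one end of its fold. In NEDD4L it is separate from the WW domains that recognize substrates and the HECT domain that transfers ubiquitin. Removing it should therefore reduce direct membrane binding while leaving the rest of the protein able to fold.

Your EGFP sits next to the C2 domain, so you might wonder whether it obstructs targeting. Obstruction would reduce membrane binding by the C2-containing isoform, however, and that is the one you see at the membrane. Both isoforms carry the same tag, and EGFP alone shows how a soluble protein looks at the cell edge. The tag is thus an unlikely source of the difference, while matched brightness and blind scoring guard against differences in expression and judgement.

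You could conclude that the isoforms localize differently in A6 cells, and that the C2-containing N terminus promotes plasma membrane association, with a substantial pool remaining cytosolic. The isoform lacking it stays mainly in the cytosol, although it could still visit membrane substrates briefly through its WW domains. Neither accumulates appreciably in transferrin-labeled early endosomes under these conditions. This supports the idea that isoform choice helps set how much NEDD4L is positioned near its plasma membrane targets.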